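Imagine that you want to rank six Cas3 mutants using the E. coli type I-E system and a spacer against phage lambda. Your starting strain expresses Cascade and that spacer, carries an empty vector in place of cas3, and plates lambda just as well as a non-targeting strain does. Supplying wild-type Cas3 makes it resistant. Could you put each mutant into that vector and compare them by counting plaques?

Yes, you could. Plaques mislead when Cascade protects cells by itself, as the Aggregatibacter actinomycetemcomitans I-F1 complex does against M13 in E. coli. There, even a dead nuclease can appear to work. But look at our starting strain. It has targeting Cascade and is fully sensitive, so we already know that protection here requires Cas3.

Go ahead and plate the mutants in triplicate beside wild type, holding host, spacer and induction constant. Divide each titer by the non-targeting titer, and rank the mutant with the lowest ratio as the most functional.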